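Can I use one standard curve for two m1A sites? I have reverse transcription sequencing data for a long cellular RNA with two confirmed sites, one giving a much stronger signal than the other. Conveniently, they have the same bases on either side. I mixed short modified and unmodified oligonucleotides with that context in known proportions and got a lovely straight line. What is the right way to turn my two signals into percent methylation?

Your line calibrates the oligonucleotide, and its slope may not apply to either native site. Short, loosely folded templates tend to stop reverse transcriptase efficiently. In native RNA, the enzyme may more often pass m1A and insert the correct T, and this can differ between sites with matching flanks. Structure is the suspected cause, although the evidence is sparse.

For now, calculate s = a + (1 − a)m from the arrest fraction a and mismatch fraction m, and correct for knockout background. If stopped and extended cDNAs are recovered equally, each site is somewhere between s and fully methylated. Your weaker site could be the more methylated one.

To get percentages, isolate a fragment around each site from the preparation you sequenced. Quantify its nucleosides by LC-MS against an isotope-labelled internal standard. Occupancy is m1A/A times the fragment's adenosine count, with around 10% error.

Then compare s/occupancy with your oligonucleotide slope to see whether the curve would have worked. Keep each native value for that site and protocol only.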